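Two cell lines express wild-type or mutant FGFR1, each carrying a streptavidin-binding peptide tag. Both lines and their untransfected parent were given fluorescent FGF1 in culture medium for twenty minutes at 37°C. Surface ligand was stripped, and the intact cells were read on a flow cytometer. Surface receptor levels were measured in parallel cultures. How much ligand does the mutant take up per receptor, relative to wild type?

Measured ligand is the sum of everything that retains it. In a streptavidin-agarose pull-down, that includes FGF1 stuck to resin, which is why such assays should start with FGF2. Here the signal comes from intact cells, so there is no resin term and FGF1 is suitable.

Write mean fluorescence as F = B + uR, where B is autofluorescence plus parental uptake, R is surface receptor above the parental level, and u is uptake per receptor. Taking B from the parent line gives u = (F − B) / R. Report u(mutant) / u(wild type).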